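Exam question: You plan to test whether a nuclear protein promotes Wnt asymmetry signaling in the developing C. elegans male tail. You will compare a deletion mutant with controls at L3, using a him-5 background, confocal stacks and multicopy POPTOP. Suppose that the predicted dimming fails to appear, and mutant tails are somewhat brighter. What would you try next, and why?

Model answer: The prediction assumes that a synthetic cluster of binding sites behaves like a natural target. If the cluster is limited by how much transcription factor reaches it, however, a defect that traps the factor in nuclei could raise expression while impairing signaling.

The factor here is POP-1, whose export is promoted by LIT-1. In the hermaphrodite L4 gonad, loss of that activator can raise POPTOP two- to threefold. The connection with nuclear POP-1 is correlative, laboratories do not all agree, and embryos respond in the opposite direction. A reversal in the male tail is therefore only a possibility, but ignoring it could mean abandoning a correct hypothesis.

I would first reduce lit-1 function and measure L3 male tails against matched controls. Brightening would show that losing an activator can produce my result. Merely switching to the helper-site reporter POPHHOP would be insufficient, since it too can brighten when nuclear POP-1 rises.

Because reporter direction cannot classify the gene, I would next image GFP::POP-1 in tail sister cells and follow their fates. High nuclear POP-1 in both sisters, with both adopting the unsignaled fate, would support an activator. Seam counts below 16 per side would add indirect support. Without agreement between localization and fate, I would leave the gene unclassified.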